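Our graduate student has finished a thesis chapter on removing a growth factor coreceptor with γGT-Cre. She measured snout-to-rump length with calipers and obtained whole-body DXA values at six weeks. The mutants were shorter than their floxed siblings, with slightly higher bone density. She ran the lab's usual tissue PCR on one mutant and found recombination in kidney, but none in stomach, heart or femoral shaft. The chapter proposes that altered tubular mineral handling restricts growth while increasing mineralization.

The natural next move would be to measure phosphate, parathyroid hormone and FGF23 in search of a mediator. Even abnormal values would leave a gap, because nobody has examined the spine. γGT-Cre can recombine there without a detectable femoral band. The backbone, cord and limbs develop from different embryonic tissues, and any early deletion persists for life. Wedging or fusion can shorten the trunk and shift mineral per projected area up or down, so her higher density need not mean better mineralization.

I recommend the following revisions, of which the first two matter most.

First, she should expand the PCR to several mutants, including any visibly malformed ones. Lumbosacral vertebrae, cord, tail vertebrae, femur and kidney cortex each need their own tube, as do intestine and endocrine glands. Ear should serve as the germline screen, since tail could be positive through regional activity.

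Second, she should X-ray mutants and siblings regardless of appearance, note tail curvature from the day of birth, and give defect frequencies for each genotype. Congenital, localized abnormalities would point toward development, especially if they resemble known effects of losing this coreceptor in neural or skeletal tissue.

Third, she should split the DXA analysis into limb and spine regions and measure femur length. With spinal recombination, her original readouts may be confounded. Changes in the unrecombined femur, backed by the blood tests, would be stronger support for a systemic mechanism, and both mechanisms could operate together.

Fourth, she should follow up any spinal band with a reporter in embryos and adults, asking whether the labeled cells express the coreceptor. The link between spinal excision and deformity rests on limited, indirect evidence.

Finally, she should try a separate or adult-induced proximal tubule driver. If renal dysfunction is similar but the skeletal changes disappear, an extrarenal or developmental explanation becomes more likely.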